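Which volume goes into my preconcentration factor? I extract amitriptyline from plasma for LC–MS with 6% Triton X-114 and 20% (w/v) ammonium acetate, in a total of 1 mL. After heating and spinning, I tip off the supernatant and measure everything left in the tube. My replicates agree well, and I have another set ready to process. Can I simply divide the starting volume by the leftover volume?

Check what that leftover contains first. At 20% salt, the surfactant can be sandwiched between two aqueous layers, and tipping removes only the upper one. Replicates can agree while all retaining the lower one.

This arrangement is not established for every system, so inspect a freshly spun tube. If you see three layers, decant, slide a microsyringe to the bottom, and slowly remove the lower liquid. Then measure the surfactant volume, Vs, before dilution. Your whole-mixture theoretical factor is 1 mL divided by Vs. Retained water equal to Vs would halve it.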